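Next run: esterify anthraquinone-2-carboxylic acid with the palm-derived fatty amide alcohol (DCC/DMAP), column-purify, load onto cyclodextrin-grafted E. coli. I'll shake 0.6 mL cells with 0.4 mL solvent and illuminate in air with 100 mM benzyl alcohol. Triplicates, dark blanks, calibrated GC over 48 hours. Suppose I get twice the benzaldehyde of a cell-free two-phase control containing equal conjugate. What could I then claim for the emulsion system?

The photocatalyst will be an ester of anthraquinone-2-carboxylic acid, so could attaching the fatty chain impair its photochemistry? Activity comes from the excited quinone carbonyls abstracting hydrogen from the alcohol, with oxygen then regenerating the quinone. Spoiling that would generally take a substantial electronic change, such as putting a strong donor directly on the ring. Esterification leaves a similar electron-withdrawing group at position 2, and the chain is not conjugated with the chromophore. I expect its main effect to be on solubility and location. More decisively, both arms contain the same amount of the same conjugate, so any intrinsic loss of activity is shared and cannot explain a twofold difference.

The dark blanks cover oxidation by cellular enzymes and any benzaldehyde already in the substrate. Provided they stay low and the gap clearly exceeds the scatter among triplicates, the calibrated GC result is a real increase in light-driven product formation.

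I could then claim that the emulsion stabilised by conjugate-coated cells supports aerobic photo-oxidation of benzyl alcohol and gives twice as much benzaldehyde as the cell-free two-phase system, at equal catalyst loading, under the same illumination and at the stated time. The likely explanation is that the cells hold the catalyst over a large interface, close to its substrate. The comparison measures the benefit of the whole assembly, so I would offer that mechanism as an interpretation.

I'll run it as planned and report benzaldehyde concentrations, yields and turnovers per anthraquinone, with the replicate spread and the full 48-hour curves. If the early slopes also differ twofold, I can claim a doubled initial rate as well.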